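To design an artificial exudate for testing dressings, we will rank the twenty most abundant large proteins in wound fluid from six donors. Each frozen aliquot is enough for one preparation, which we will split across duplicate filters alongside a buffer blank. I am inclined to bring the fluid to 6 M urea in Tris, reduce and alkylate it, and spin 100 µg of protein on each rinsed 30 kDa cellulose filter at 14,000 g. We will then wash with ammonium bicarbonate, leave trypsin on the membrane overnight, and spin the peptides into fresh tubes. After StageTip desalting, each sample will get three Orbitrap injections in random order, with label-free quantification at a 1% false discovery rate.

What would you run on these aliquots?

The filter is the obvious thing to question, since it decides which proteins reach the digest. A 30 kDa membrane can lose small proteins and fragments, but unfolded chains behave as much larger objects than their mass suggests, and the targets here are large anyway. Albumin, transferrin and immunoglobulin heavy chains should be well retained. The membrane can also shed humectant and adsorb material, but rinsing deals with the former, and a 100 µg load makes the latter minor for abundant proteins.

Urea can carbamylate lysines and inhibit trypsin. Carbamylation is slow in fresh solution at room temperature, Tris scavenges some of the cyanate, and the bicarbonate washes remove the urea before digestion. Those washes also clear the reducing and alkylating agents, which might otherwise damage the enzyme or modify peptides. Trypsin is small enough to cross the membrane, but it sits with the sample until the final spin, when its passage hardly matters.

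The fluid itself is chemically active too. It contains proteases, along with alpha-1-antitrypsin and alpha-2-macroglobulin, which could in principle block digestion. Unfolding followed by reduction and alkylation should largely disable them, and I would be surprised if enough recovered to affect the leading proteins. Cleavage that already happened in the wound is part of the sample, and no preparation would undo it.

Albumin will dominate the spectra and obscure scarce proteins, but the top twenty should be comfortably within range, and depletion would remove the very material the artificial exudate needs to copy. Label-free signals are only approximate measures of amount across different proteins, so close neighbours may swap ranks, which is tolerable for choosing ingredients. Duplicate filters, the blank and randomised injections already reveal preparation scatter, contamination and drift.

I would run the protocol as written on all six aliquots, with nothing added.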